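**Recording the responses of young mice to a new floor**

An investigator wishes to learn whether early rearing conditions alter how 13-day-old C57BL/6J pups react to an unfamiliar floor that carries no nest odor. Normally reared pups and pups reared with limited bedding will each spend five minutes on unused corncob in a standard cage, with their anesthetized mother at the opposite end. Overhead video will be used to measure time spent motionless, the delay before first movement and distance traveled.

Most pups of this age and strain freeze on entirely clean bedding, according to bench experience. This is a problem when the aim is to measure approach to the mother, because immobility can be mistaken for weak attachment. For that purpose, soiled home-cage bedding is ordinarily mixed into the corncob.

Here, however, the reaction to a floor without nest odor is the subject of the experiment. Any freezing is a result, and adding soiled bedding would remove the condition under study. The ordinary clean-cage procedure is correct.

1. Store the test corncob away from used bedding, and spread the same amount evenly in a clean, dry cage for every trial.
2. Keep lighting, room temperature and handling alike for both groups, and intersperse their testing order.
3. Place the anesthetized mother in a consistent position. Keep her and the waiting pups warm.
4. Using clean gloves, set one pup at the starting end, taking care not to carry nest material with it.
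5. Record from overhead for five minutes.
6. Remove the bedding, clean and dry the cage, and lay new corncob before the next pup.
7. Apply a definition of immobility fixed in advance, and score time motionless, latency to move and distance traveled. Note any approach to the mother separately.
8. Keep pups that never move in the data, with their latencies censored at five minutes, and account for litter when comparing groups.

Interpret the result as behavior under these test conditions. The cause of the freezing is unknown, so a motionless pup does not establish that missing nest odor is responsible, nor that its attachment is weak. Proceed with entirely clean corncob, and report immobility as the primary outcome.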